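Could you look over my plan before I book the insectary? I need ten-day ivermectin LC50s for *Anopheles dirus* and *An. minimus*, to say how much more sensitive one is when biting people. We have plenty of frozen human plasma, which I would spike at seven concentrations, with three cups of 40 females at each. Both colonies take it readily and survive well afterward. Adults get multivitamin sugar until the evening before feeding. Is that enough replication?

Replace the plasma meals with fresh whole blood. For a given ivermectin concentration, plasma is less deadly to *An. dirus* and more deadly to *An. minimus*, so the two errors compound in your ratio. Extra cups cannot fix that, healthy controls cannot expose it, and no shared correction will remove it.

Next, shorten the vitamins, since your schedule could lift the *An. dirus* LC50 by roughly two thirds. Offer 5% syrup with 5% sucrose for the first 48 hours of adult life, then 10% sucrose. That avoids most of the inflation and seems to reduce background deaths. The survival evidence is thin, so initially keep some of the same cohort on sucrose alone for comparison.

Dilute your DMSO stock in AB-positive plasma in amber glass, and add one part to 99 parts blood. Feed at 5–7 days old, after 16–20 hours on water, and keep engorged females on 10% sucrose. Pilot each species' concentration range before settling replication, then fit separate curves with baseline mortality estimated.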